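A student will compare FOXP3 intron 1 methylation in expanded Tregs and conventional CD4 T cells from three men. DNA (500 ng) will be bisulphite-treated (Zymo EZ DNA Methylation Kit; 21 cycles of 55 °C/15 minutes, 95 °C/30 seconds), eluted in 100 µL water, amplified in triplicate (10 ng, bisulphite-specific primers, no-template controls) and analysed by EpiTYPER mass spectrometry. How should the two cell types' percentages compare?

The Tregs should be much less methylated than the conventional CD4 cells. FOXP3 intron 1 contains the Treg-specific demethylated region, which is unmethylated in stable Tregs and stays methylated in conventional T cells, even when activation briefly induces FOXP3. Because the donors are men, there is no inactive X chromosome to add a methylated copy to the Treg signal.

Incomplete bisulphite conversion could in principle blur this difference, since an unmethylated cytosine that escapes conversion is read as methylated. To hide the contrast, however, a large fraction of cytosines would have to escape. That is unlikely here. An input of 500 ng suits the kit, the programme provides over five hours of treatment, and the repeated 95 °C steps keep the DNA single-stranded and accessible. Bisulphite-specific primers also favour converted templates. Conversion under these conditions is typically around 98–99% or better, so leftover cytosines would add only a point or two to the Treg value and almost nothing to the already methylated conventional cells. That is tiny beside an expected gap of tens of percentage points.

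The expected difference therefore stands. As rough estimates, the Tregs should read about 5–30% methylated, depending on their purity after expansion, and the conventional cells about 80–100%. The same ordering should appear in all three men and across most of the CpG units measured.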